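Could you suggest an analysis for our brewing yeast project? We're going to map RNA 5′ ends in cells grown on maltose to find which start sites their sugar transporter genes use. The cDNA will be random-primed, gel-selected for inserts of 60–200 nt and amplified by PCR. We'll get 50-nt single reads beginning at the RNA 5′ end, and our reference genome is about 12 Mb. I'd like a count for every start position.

Most people would align all 50 bases and count the hits. However, short inserts can survive gel selection in bacterial libraries made this way, which is reason to check your yeast library. Such reads run into adapter and fail full-length alignment, so start sites yielding mostly short inserts get undercounted.

Search a sample of raw reads for your 3′ adapter and plot where it begins. If it is rare and nearly everything aligns, use the ordinary counts.

If it is common, try prefix matching first. Set aside exact whole-read matches, remove one 3′ base from the remaining reads, and match again, repeating down to about 16 nt. A k-base read has about 2G/4^k chance matches in G bases, or roughly 0.006 at that length in your genome. Keep only lengths at which real reads map clearly more often than shuffled ones.

Tally 5′ positions by strand and matched length. Give a read with n locations 1/n at each, and keep a unique-only table too. Report the differences between transporter start sites that persist in unique reads at the lengths you kept.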